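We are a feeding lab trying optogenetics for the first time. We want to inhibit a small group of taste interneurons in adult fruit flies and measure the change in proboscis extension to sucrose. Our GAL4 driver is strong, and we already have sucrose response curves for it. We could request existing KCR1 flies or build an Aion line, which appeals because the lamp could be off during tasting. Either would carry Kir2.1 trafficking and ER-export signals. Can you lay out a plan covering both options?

The biggest decision is expression level, and it differs between your two options.

1. For Aion, build a 5xUAS construct, for example in pUAST-attB. The attP2 site is a workable choice. For KCR1, request the validated 20xUAS lines, as 5xUAS is untested. Avoid simply copying that design for Aion, which with these signals can impair behavior at 20xUAS before you activate it. Five copies suffice in larval nociceptive interneurons, but you will have to confirm that in your adult cells.

2. Do not rely on a mammalian soma-targeting motif such as Kv2.1 for extra potency. It may do nothing for silencing in flies.

3. Establish the unlit baseline for whichever line you use. Run sucrose curves on retinal-fed flies carrying driver and opsin, together with driver-only and effector-only flies. A simple lamp-on versus lamp-off test can be significant even when the flies already respond poorly, making the neurons look less important than they are.

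4. If the curves differ, look for stray light, especially from the microscope used for mounting. Slow channels accumulate the effect of dim light over minutes. Remove it, give Aion flies 595 nm closing light, and repeat the assay. If they remain abnormal, lower expression with fewer UAS copies or a weaker driver.

5. Measure extension before, during, and after silencing. For Aion, begin with about 5 seconds of 460 nm light at 8 mW/cm², and close with 595 nm light. For KCR1, keep green light on during tasting and test recovery with it off. Include GtACR1 or Kir2.1 under your driver as a benchmark, since silencing can be incomplete.

6. Adopt the lowest tested expression that leaves unlit responses normal, inhibits adequately, and allows recovery. If inhibition is weak, check retinal and light before raising UAS copy number. Compare versions at one landing site, and repeat step 3.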